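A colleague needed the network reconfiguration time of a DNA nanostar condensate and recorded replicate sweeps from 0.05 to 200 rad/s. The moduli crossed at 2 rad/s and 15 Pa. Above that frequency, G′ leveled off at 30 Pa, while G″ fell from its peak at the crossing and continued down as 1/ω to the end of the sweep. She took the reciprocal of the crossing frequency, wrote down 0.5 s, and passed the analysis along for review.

Her estimate stands. An inverse crossover becomes misleading when a second, faster mode carries substantial viscosity, around a quarter of the slow mode's or more. In that case, the crossing can follow conformational motion, and a two-component fit is needed to recover the network time.

Such a mode would add a shoulder, another peak or an upturn to G″ at higher frequencies. Here, G″ peaks at the crossing and declines for two decades, settling into a 1/ω dependence. The G′ plateau is also twice the crossover modulus. Both features are what one Maxwell mode predicts, and they leave no room for a fast contribution large enough to matter.

For one mode, τ = 1/ωx is exact, so 1/(2 rad/s) = 0.5 s is the right calculation. Her frequency is already angular and needs no factor of 2π. She should read the crossing from each replicate, invert it, and report the mean and uncertainty with the temperature and buffer conditions. There is no reason to add a second component.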